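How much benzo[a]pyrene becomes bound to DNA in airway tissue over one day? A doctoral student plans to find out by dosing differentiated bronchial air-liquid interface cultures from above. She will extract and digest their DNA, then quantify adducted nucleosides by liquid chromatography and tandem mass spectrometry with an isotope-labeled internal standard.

When do these cultures need an adjusted repair inhibitor recipe?

They need it for CometChip detection of bulky adducts, where full-strength hydroxyurea and AraC increase control damage and quarter strength is used.

Does that affect her measurement?

It does not. Mass spectrometry detects the adducts themselves, so she has no need to trap repair intermediates as breaks.

How should she proceed?

She should follow her normal protocol without inhibitors, include vehicle inserts, quantify against the internal standard, and report adducts relative to the amount of DNA analyzed.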